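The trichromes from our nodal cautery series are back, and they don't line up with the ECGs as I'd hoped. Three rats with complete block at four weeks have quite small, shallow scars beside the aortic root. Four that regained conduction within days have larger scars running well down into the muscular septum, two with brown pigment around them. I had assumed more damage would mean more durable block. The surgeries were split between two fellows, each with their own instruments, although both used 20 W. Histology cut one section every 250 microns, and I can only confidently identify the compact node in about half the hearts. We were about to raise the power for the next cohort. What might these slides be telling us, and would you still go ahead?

I would hold the power at 20 W. Your slides suggest that position matters more than size. The node and penetrating His bundle lie superficially at the central fibrous body, just below the aortic root, where a small lesion can sever conduction. The larger scars probably landed too deep or apical, causing temporary block through edema and sublethal heating. More power might catch the bundle, but at the cost of septal damage and perforation.

The brown pigment is probably hemosiderin from hemorrhage, perhaps from a needle track or an injured septal artery. Perls' stain will settle that. If it is negative, consider char or formalin pigment, the latter being birefringent.

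First, sort all the animals, including deaths and failures, by fellow. If the large scars cluster with one, ask whether that fellow inserts the tip while the other rests it on the surface. Lasting block does not require penetration, and an energized needle tends to stick and cause bleeding on withdrawal. Also compare tip diameter, exposed length, bend, insulation, angle, mode and burn time, since equal wattage does not mean equal lesions. Having them swap instruments on fresh cadaver hearts will separate tool from technique.

Missing the node is unsurprising at 250 microns, which can skip much of it, so don't count its absence as ablation. Retrieve any intervening ribbons, and cut remaining and future blocks serially at 5 microns through the junction, staining every 25 to 50 microns. Use HCN4 on neighboring sections, and have someone blinded to the ECGs trace node to bundle. I would expect interruption in the three blocked rats and surviving fibers in the four that recovered.

Seven hearts make this a strong lead, so pilot it in five or six rats using one electrode design. I would rest a polished, blunt tip about 0.8 mm across between the fat pad and aorta, clear of the aortic wall, for five seconds. Results vary between labs, so check that the lesions match your successful scars. Require block to persist for 15 to 30 minutes before closing, and recheck on days 1, 3, 7 and 28. Only if correctly placed lesions still spare the bundle would I lengthen the burn slightly.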